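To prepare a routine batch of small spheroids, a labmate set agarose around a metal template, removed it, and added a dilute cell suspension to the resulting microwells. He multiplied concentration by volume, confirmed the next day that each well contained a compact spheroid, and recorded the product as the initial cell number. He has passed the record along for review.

First image the full depth of several wells from every casting batch, at a defined starting time, and count the cells lying outside the aggregate. Fluorescently labeled cells in spare wells are easiest to spot.

This matters because removing the template can scar the gel. Although agarose is non-adhesive, its damaged surface can hold back roughly 10–50% of the cells, and the remainder will still make a convincing spheroid. Waiting helps little, as most trapped cells stay put for days, and polishing or coating the template is no reliable cure. His recorded value is therefore a maximum. The evidence for that range is thin, so he should not use it as a discount.

He should also replace concentration times volume with actual counts of about ten dispenses from a stirred suspension. Subtracting the stray cells from this delivered count gives the starting number, which he can check against nuclei in a few young aggregates. The revised record needs both numbers, their standard deviations, the number of wells and the time. If essentially nothing lies outside the aggregates, the delivered count can stand.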